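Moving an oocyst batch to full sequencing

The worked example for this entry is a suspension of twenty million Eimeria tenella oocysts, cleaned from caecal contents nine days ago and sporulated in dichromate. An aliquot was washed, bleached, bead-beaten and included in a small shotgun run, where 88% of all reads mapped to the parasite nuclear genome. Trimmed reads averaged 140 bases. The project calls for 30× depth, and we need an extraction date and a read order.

A hasty decision based on the harvest date would postpone this batch by a month for almost no gain. Young oocyst preparations can indeed yield very few parasite reads, probably because host and bacterial DNA survives cleaning. When that happens, holding them in 2% potassium dichromate at about 21°C until five weeks after harvest can help greatly. Here, however, 88% of reads already map to the nucleus, and organelles should explain several percent more. Little foreign DNA remains, so extract now.

1. Mix the suspension and take the oocysts from the same stock as the aliquot. The mapping result applies to this batch, and another harvest would need its own check.
2. Wash out the dichromate, then bleach and rinse exactly as you did for the aliquot. Matching the handling lets the small run predict the large one.
3. Break the oocysts with 0.5 mm glass beads, starting with three 30-second bursts. Inspect a drop under the microscope, since intact oocysts will not release their DNA.
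4. Extract the DNA and measure it by fluorometry. A million sporulated oocysts contain about 0.5 µg, so this batch can supply about 10 µg before losses. A much higher reading would call for a check of the count and the handling.
5. Prepare the library by the method already used, so that the read length and mapped fraction remain good estimates.
6. Calculate the order as depth × genome size ÷ (trimmed length × nuclear fraction). Here, 30 × 53,000,000 ÷ (140 × 0.88) is about 13 million reads. Ordering 15 million leaves room for duplicates and uneven pooling. Count each mate of a pair as one read.
7. When the data arrive, confirm the depth and mapped fraction and classify the unmapped reads. This routine check shows whether the main extraction behaved like the aliquot.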